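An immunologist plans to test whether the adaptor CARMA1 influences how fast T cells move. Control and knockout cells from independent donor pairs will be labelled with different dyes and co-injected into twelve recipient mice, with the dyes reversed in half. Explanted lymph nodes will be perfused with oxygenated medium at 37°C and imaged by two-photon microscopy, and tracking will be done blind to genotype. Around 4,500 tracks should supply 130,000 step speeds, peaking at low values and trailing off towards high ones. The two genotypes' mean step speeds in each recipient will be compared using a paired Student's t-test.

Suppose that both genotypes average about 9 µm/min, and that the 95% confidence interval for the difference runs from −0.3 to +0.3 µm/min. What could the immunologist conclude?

The immunologist could conclude that losing CARMA1 has no appreciable effect on mean T cell speed in lymph nodes under these conditions. The interval includes zero and excludes differences larger than about 0.3 µm/min in either direction, which is roughly 3% of the average speed. This is informative evidence of similarity, although a smaller effect remains possible.

The skewed step speeds might seem to rule out a t-test, but the test is applied to twelve within-recipient differences between means. Each mean draws on roughly 190 tracks and 5,400 steps, on average. Even though successive steps in a track are correlated, averaging over so many cells makes these means, and their differences, close enough to normally distributed. Using the recipient as the unit, with independent donor pairs, also avoids treating 130,000 steps as independent replicates, so the narrow interval can be trusted.

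Co-injection exposes both genotypes to the same node, temperature and oxygen supply, and pairing removes much of the variation between preparations. Reversing the dyes balances any effect of labelling, while blind tracking prevents expectations from influencing the measurements.

CARMA1 is therefore not needed for T cells to maintain their normal average speed in this preparation.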